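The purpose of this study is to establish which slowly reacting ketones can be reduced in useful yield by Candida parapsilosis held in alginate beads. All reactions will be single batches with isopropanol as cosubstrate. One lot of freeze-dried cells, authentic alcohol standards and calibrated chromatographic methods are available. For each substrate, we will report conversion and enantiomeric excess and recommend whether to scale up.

No substrate will be judged on calcium beads alone, because that conventional gel can understate what this yeast achieves with difficult ketones. Zinc-set beads can give markedly higher conversion when fresh and lose their lead only with repeated cycling. They will be the primary condition.

Both catalysts will come from one slurry, made by dissolving 0.8 g sodium alginate in 40 mL water at 50 °C, cooling, and mixing for an hour with 4 g cells in 20 mL water. Droplets will harden into 1.5–2 mm beads over 12 hours in chilled 2% w/v zinc or calcium chloride, before three rinses in 50 mM Tris (pH 7.5).

Each ketone (10 mM) will be shaken at 30 °C with beads (0.3 g/mL) and isopropanol (4% v/v) in 25 mM Tris (pH 7.0), beside equally loaded free cells. We will plot conversion at 2, 4, 8 and 24 hours by ion.

Since zinc's benefit is known for few substrates, each recommendation will follow that ketone's own curves, subject to acceptable enantiomeric excess.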